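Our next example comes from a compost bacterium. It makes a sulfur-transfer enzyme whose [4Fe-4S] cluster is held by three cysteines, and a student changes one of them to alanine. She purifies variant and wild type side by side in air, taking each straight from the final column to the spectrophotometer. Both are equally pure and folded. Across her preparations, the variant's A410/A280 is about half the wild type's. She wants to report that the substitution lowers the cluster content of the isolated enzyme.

Can she say that? Think about when a spectrum gives a misleading picture of such a variant. The trouble comes when we first incubate the protein anaerobically with plenty of iron and sulfide. That treatment can fill a site despite its missing cysteine, so a poor cluster binder ends up looking healthy. We would then need the spectrum from before treatment to see the defect.

Now follow her samples. They went from the column to the cuvette, and nothing had a chance to refill the site. She is already looking at the cluster that the protein acquired in the cell and kept through purification.

So we do the ordinary calculation. Divide the variant's A410/A280 by the wild type's, and we get an estimated relative occupancy of about one half. Purity and air exposure match, which makes the comparison fair. She should report that value with its spread across preparations, along with the usual iron and sulfide analysis. Her reading is right: as isolated, the variant carries less cluster, and she needs no further variants to say so.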